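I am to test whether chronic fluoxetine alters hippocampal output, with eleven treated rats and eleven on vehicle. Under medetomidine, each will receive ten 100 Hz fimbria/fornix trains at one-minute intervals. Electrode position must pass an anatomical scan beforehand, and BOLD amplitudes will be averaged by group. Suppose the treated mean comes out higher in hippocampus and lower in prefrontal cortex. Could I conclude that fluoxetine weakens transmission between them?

Misplaced electrodes are the obvious worry, but the anatomical scan will screen those out.

I am less comfortable treating everyone who gets the same input as one population. If an input can send subjects down either of two lasting paths, unequal shares of those paths will separate the group means. Several measurements can move together that way, and look persuasively like a mechanism.

This preparation has such a fork. About half of rats give a first hippocampal response that long outlasts the train, probably because of afterdischarges. Their late hippocampal responses are larger, and their prefrontal activation can be weaker. That is my supposed result exactly, so a few extra rats of this kind on fluoxetine could have me reporting a circuit change that the drug never caused. With eleven per group, chance typically shifts the comparison by about a fifth of the gap between states.

Before concluding anything, I must classify every session by its first hippocampal response. With treatment codes hidden, I'll normalize to the initial baseline, look for two clusters of recovery times, and carry each label over to prefrontal cortex. I'll express trains five to ten as percent change from their preceding 12 seconds, average them per rat and region, and compare treatments within a class. Because fluoxetine could itself change the odds of a prolonged response and bias that comparison, I'll also report the class counts and the result from all rats.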